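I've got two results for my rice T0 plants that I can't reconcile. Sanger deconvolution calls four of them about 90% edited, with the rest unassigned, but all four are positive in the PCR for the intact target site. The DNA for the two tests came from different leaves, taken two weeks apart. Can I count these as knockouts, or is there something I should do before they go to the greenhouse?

Don't count them as knockouts yet, but do move them to the greenhouse. They are probably heavily edited plants that may have a little intact target left. The results are compatible because Sanger deconvolution struggles below about 5 to 10%, while endpoint PCR can detect much less. The unassigned 10% is just signal the model couldn't fit, and may be noise.

There are three explanations worth considering, the first two likeliest:

1. The plants are chimeric. Leaves and tillers of a T0 can differ, and Cas9 may keep editing as they grow. You can resolve this by selecting in the T1.
2. The intact-site primer is amplifying edited alleles. This is especially plausible if your calls are 1 bp indels, which are common in rice and can still prime at the usual 1.5 mM MgCl₂. Use non-proofreading Taq and try an annealing gradient on wild type and a confirmed 1 bp mutant. Hotter annealing can be enough, but results vary between labs, so also try 0.75 to 1.2 mM MgCl₂ in small steps, starting from magnesium-free buffer. The window is narrow and may differ at your locus, so check that dilute wild type still amplifies while the mutant stays blank.
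3. Wild-type DNA or old PCR product got into the samples. A positive water control or extraction blank would point to this, and calls for fresh reagents and clean sampling tools.

The quickest check is to run the intact-site PCR on the very DNA you sequenced, alongside the later extract, water, and wild type at 100%, 10% and 1%, for about 28 to 30 cycles. If only the later extract is positive and the blanks are clean, the leaves probably differ. If both are positive, sequencing that product is unlikely to help, because the primer overwrites the edit. Instead, digest a flanking amplicon with an enzyme whose site covers the cut, or send it for amplicon sequencing. Real intact copies will show up there, whereas mispriming won't.

Before the move, check that the called alleles are frameshifts, because 90% edited can include in-frame changes. Label and sample individual tillers, bag the panicles, and harvest each separately. Then sequence about 16 to 24 T1 seedlings per line and keep those with two frameshift alleles and no Cas9 transgene. Those are your knockouts.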